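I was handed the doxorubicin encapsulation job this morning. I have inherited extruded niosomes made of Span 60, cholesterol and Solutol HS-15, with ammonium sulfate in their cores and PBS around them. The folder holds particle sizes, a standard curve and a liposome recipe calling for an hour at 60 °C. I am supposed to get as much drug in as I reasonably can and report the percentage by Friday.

I will load at room temperature, straight after swapping the PBS for 0.1 M Tris, pH 9.0. These membranes already let doxorubicin through, and the recipe's heat would probably just spend their gradient. Tris should about double my entrapment reading, likely because more of the drug loses its charge. I need nine parts vesicles, one part 1 mg/mL drug in saline and roughly an hour in the dark. Some uptake happens without a gradient, so I will include vesicles with Tris cores, and I will spin drug alone to check for precipitate.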